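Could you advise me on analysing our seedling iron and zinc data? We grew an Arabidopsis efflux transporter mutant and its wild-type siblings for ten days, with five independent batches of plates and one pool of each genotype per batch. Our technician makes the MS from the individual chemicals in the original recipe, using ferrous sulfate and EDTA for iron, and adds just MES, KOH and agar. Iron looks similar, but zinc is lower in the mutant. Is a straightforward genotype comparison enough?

Yes, it is. I would ask for more if you had used a commercial mix, since those can contain citrate, which may lower iron and make zinc diverge between genotypes. Your technician's ingredients include no citrate, so that explanation does not apply and you need no extra plates.

For each metal, calculate the mutant-to-sibling ratio within each batch. Run a paired t-test on the log concentrations, and give the geometric mean ratio with its confidence interval. Present the result as applying to ten-day-old seedlings on your laboratory's standard MS.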